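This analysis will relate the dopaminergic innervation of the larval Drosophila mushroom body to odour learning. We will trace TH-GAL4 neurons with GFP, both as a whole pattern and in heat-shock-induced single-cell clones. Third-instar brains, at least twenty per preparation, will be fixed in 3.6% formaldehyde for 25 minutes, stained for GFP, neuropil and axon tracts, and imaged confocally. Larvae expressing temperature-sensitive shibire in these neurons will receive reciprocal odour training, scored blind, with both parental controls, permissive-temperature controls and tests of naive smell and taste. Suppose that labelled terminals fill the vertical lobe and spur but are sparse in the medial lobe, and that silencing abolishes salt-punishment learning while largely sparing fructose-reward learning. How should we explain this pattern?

We have two observations that seem to support each other: the medial lobe has few terminals, and reward learning survives silencing. It is tempting to infer that larval dopamine mainly serves punishment. But both observations come through TH-GAL4, so any dopamine neuron it misses is both invisible and unsilenced. The clones sample that same population, and neither neuropil staining nor parental controls reveal the omissions.

How much would have to be missing? A larval mushroom body compartment receives only one or a few dopamine neurons, so a handful would suffice. This driver has just such a gap. It covers the DL1 neurons supplying the vertical lobe and neighbouring regions, but largely misses the primary PAM cluster, roughly four cells per hemisphere, which supplies the medial lobe and carries reward signals. That omission predicts both our sparse labelling and our spared fructose learning.

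We might also worry that silencing impairs sensation or movement, perhaps through other cells in the pattern. That would have to erase salt learning while leaving the same odour choice intact after fructose. With normal naive smell and taste, it is unlikely.

We should therefore explain the pattern as a division of labour among dopamine neurons, seen through an incomplete driver. TH-GAL4 output is needed for salt-punishment learning, plausibly through the vertical lobe and spur, while medial-lobe reward neurons remain unlabelled and working. We cannot conclude that the medial lobe has little dopaminergic input or that reward learning is independent of dopamine. To confirm this, we should add anti-tyrosine hydroxylase staining and look for TH-positive, GFP-negative cells and medial-lobe terminals. Then we should label and silence the PAM cells with a driver such as R58E02, expecting impaired fructose learning with salt learning spared.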